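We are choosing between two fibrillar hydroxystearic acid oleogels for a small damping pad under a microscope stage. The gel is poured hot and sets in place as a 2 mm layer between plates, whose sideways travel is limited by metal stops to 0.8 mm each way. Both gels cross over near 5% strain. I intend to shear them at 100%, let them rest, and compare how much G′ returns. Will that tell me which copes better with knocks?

Yes, that comparison suits your pad. Recovery after 100% strain becomes misleading when a fibrillar gel will face several hundred percent in use, as it does when spread into a film. A network that reconnects after moderate yielding may be unable to rebuild after such treatment. Your stops, however, cap the strain at 0.8 mm divided by 2 mm, or 40%, and the gel sets in place, so filling does not shear it. Your test already exceeds the worst knock.

Set each gel on the rheometer with the same cooling schedule as the pad. At 1 Hz, choose a probe strain within the linear range of both, and wait for a steady starting modulus, G′₀. Apply 100% for 10 minutes, then probe for 50 minutes, and run three or four cycles. If either modulus is still climbing, lengthen the rest for both gels.

Express every recovery as 100 × recovered G′/G′₀, so that accumulating damage stays visible. Prefer the gel that retains more, and quote the strain and durations alongside its value.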